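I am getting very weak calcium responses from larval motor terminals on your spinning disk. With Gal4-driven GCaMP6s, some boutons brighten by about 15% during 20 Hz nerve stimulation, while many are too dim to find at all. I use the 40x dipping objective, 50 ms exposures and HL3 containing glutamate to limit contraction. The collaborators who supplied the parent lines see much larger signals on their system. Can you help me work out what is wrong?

My best bet is too little fluorescence above background, which would explain both the invisible boutons and the small response. Subtract background, including camera offset, before calculating ΔF/F. Then try 2x2 binning, 100 to 200 ms exposures and more 488 nm power, and check the emission filter.

Next, confirm that your HL3 contains 1.5 to 2 mM calcium. Glutamate at about 7 mM is standard, but it hides failed stimulation, so check for twitching before adding it, using a snug suction electrode at twice threshold.

Then give 40 Hz for two seconds. If that barely registers but high potassium saline works, suspect stimulation. If everything stays dim, compare your larvae with the collaborators' exact genotype, because their animals may carry two copies of Gal4 and GCaMP to your one.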